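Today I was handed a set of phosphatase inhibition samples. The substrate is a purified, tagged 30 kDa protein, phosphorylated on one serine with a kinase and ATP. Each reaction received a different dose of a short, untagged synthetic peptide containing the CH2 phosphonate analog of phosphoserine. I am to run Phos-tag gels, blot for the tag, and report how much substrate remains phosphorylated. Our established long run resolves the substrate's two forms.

A protein's shift on Phos-tag depends on the groups that it carries itself, so I need to think about which molecule I am detecting. When the CH2 analog is built into a protein, that protein can run far above its phosphoserine and serine forms, and a long run can smear it. That would call for stopping early and scoring the high band.

Here the analog is in the free peptide, which my antibody will not detect. The tagged substrate got its phosphate from ATP and carries either ordinary phosphoserine or serine. Those are exactly the forms I need to separate, and stopping early could merge them.

I will therefore keep the established long run. I will load phosphorylated and unphosphorylated substrate as markers, along with reactions lacking peptide or phosphatase. After blotting, I will use an unsaturated exposure, subtract background, and divide the phosphorylated band by the sum of both bands in each lane. Plotting that fraction against peptide dose will show how well the substrate was protected.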